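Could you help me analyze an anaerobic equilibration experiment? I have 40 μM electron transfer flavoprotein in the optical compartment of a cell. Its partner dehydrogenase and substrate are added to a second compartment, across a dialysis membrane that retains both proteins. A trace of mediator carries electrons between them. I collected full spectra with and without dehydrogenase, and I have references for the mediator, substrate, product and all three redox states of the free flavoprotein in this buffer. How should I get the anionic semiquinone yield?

Your membrane keeps the two proteins from touching. When a partner docks onto a flavoprotein, it can lower the semiquinone's absorbance and make a fit miss radical, so that a mixing control and calibrated electron paramagnetic resonance become necessary. No such complex can form in your light path. Go ahead with the references you have.

Begin by correcting each spectrum for baseline and dilution. Then solve for nonnegative concentrations by least squares, modeling absorbance as the sum of each species' extinction coefficient times its concentration and the path length. Include all three flavin states and any small molecules that absorb in your window, since those can cross the membrane. Fit the whole range, because hydroquinone formation can cancel part of the semiquinone rise near 377 nm.

Confirm that the flavin concentrations total about 40 μM, and inspect the residuals for missing components. Once successive spectra stop changing, divide semiquinone by total flavin. Report that fraction for each condition with its replicate uncertainty, describing the difference as the result of mediated electron delivery.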